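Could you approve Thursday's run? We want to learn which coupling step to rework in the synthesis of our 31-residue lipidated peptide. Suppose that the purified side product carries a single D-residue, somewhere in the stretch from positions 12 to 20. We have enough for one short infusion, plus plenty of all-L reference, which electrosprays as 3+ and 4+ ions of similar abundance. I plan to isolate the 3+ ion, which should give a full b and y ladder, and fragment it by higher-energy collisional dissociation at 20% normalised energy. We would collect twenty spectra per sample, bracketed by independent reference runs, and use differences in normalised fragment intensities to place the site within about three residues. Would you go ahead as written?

Let's start with what would make the site visible. The epimers have identical fragment masses, so a full ladder only supplies places to look. To locate the D-residue, it must alter cleavage mainly near itself.

Could the differences be lost in drift? Twenty spectra with independent reference runs on either side should expose that, so I would leave the replication alone. Is the energy too high? Harsh activation can erase stereochemical differences, but 20% is fairly gentle, and nothing here argues against it. Normalisation can spread one large change across the other peaks, although a strong local cluster should still stand out.

The choice of charge state is harder to dismiss. A 31-residue chain with only three protons may well fold around its charges, with the lipid providing further contacts. One inverted residue could change that fold and redirect protons, altering cleavage far away in the sequence. You would get reproducible differences that prove the samples are different, yet point to the wrong coupling. The all-L runs cannot detect this, because they contain no known D-site against which to check the localisation.

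Would 4+ do better? Greater charge repulsion should tend to open the chain and weaken distant contacts, making the remaining effect more local. The cost is that more mobile protons may give smaller differences or a patchier ladder. This is physical reasoning, and I don't know how your particular sequence behaves. Still, you only need coverage around positions 12 to 20, and similar precursor abundance means 4+ costs little signal. Twenty spectra should take well under a minute on a typical instrument, so even a short infusion should accommodate both ions.

I would therefore run on Thursday, but with 4+ acquired first as the main localisation measurement and 3+ afterwards, using the same reference bracketing for each. I am moderately confident that 4+ will be the more faithful guide. Treat a compact cluster of changes there as the candidate window, and before reworking a coupling, make the suspected epimer and check that it reproduces the saved spectra at both charges.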